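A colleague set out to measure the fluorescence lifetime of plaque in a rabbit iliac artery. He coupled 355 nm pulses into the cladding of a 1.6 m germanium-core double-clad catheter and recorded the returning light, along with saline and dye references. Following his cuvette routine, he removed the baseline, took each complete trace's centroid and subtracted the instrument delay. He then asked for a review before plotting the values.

The calculation needs to be repeated over a narrower window. A complete trace includes the catheter's own fluorescence, which passes the same filters as the plaque's. Most of it is generated at the launch end, so it leads the tissue pulse by a round trip of roughly 16 ns. That lead gives it considerable leverage: if it made up a fifth of the signal, the lifetime would come out about 3 ns too low.

The same lead should let him rescue his existing data. He should plot saline over the artery trace, find the second pulse, and gate from the preceding trough through five to seven lifetimes without clipping the rise. The dye needs identical treatment in each channel. Plaque lifetime is then the difference between the gated plaque and dye centroids, plus the dye's known lifetime.

Because this separation is documented for just one system, he should confirm an unsaturated burst, a flat saline trace within the gate, and no dependence on wall distance. A second standard will test the calibration.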